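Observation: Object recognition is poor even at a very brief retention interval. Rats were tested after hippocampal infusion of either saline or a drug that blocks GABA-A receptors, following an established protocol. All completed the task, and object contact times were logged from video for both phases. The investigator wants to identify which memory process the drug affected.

A dose labeled subconvulsive can still produce seizure-related behavior in rats that finish the task. With ventral picrotoxin at 100–150 ng per side, be prepared for wet dog shakes in a majority and for reduced sampling, even under gentle conditions. Dorsal infusion tends to be better tolerated. Assigning the low score to a memory process skips both explanations.

1. Inspect the videos for shakes, facial twitching, frantic running, clonic movements and collapse. Ask whether affected rats discriminate worst. Ruling out nonconvulsive seizures takes electrophysiology.
2. Test whether the drug changed sample contact time or locomotion.
3. Analyze each test object separately. More time at the old one suggests forgetting, whereas less at the new one may reflect salience.
4. Run a counterbalanced muscimol condition. A brief interval is no assurance of hippocampal independence, as dorsal inactivation can impair one-minute recognition.

Where signs or reduced sampling accompany the effect, name them and claim only weakened novelty preference. These effects are not seen in every laboratory, so pilot your own site and dose.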